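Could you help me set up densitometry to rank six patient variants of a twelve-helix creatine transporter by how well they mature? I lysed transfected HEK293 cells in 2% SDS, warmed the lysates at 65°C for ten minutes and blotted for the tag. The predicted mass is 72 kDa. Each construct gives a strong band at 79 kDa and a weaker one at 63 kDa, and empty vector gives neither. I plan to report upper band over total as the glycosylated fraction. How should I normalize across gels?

Settle the band identities first, because your ratio may measure damage done during lysis. Direct SDS extraction and heating, even at 65°C, can drive most of a multipass protein into a sharp aggregate band only about a quarter above the monomer. Hydrophobic helices also bind SDS atypically, so your 63 kDa band could be the glycosylated monomer.

1. Freeze-thaw wild-type cells with protease inhibitors and pellet membranes at 100,000 g for 30 minutes at 4°C.
2. Extract overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors, then spin again.
3. Leave the supernatant in reducing SDS sample buffer overnight at room temperature.
4. Run it beside your heated preparation. This is the deciding comparison. If 79 kDa gains at the expense of 63 kDa under harsh handling, it is probably aggregate.
5. Confirm that it grows when mild extract sits at 37°C for 0 to 2.5 hours.

Then prepare every variant gently. Verify the full-length band with antibodies to both ends, and digest with Endo H and PNGase F, denaturing at 37°C and including a mock. Rank variants by the Endo H-resistant share of glycosylated monomer, with wild type on every gel.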